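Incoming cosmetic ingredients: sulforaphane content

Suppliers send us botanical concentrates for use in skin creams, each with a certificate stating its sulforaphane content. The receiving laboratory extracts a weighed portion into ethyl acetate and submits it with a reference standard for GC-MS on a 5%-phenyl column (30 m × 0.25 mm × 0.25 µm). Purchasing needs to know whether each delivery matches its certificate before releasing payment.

A rushed analysis can fail a good delivery and list 3-butenyl isothiocyanate (3-BITC) as an ingredient when the instrument made it. Sulforaphane can break down to this product along the column during a routine ramp, and cooling the inlet does not prevent that.

1. **Keep the oven at 150 °C until sulforaphane has fully eluted.** This matters most, because exposure in the column lasts minutes. Set helium to 1.5 mL/min. After 1 minute at 60 °C, heat at 10 °C/min to 150 °C and wait 14 minutes, or longer if needed. Only then heat at 20 °C/min to 280 °C and bake for 10 minutes.

2. **Inject at 225 °C with a 20:1 split.** Rapid passage keeps losses below about 1%. Splitless injection at 250 °C can destroy over half, while a much colder inlet may collect deposits.

3. **Run the transfer line at 250–290 °C.** No detectable loss is expected there.

4. **View m/z 113 across a complete full-scan run of the standard.** Product formed along the column appears as a hump or raised baseline just before sulforaphane, far from its usual position. Confirm its spectrum and reduce the elution temperature. Product formed in the inlet gives a narrow early peak, which needs a greater split or cooler injection.

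5. **Confirm degradation is under 1% once no hump remains.** Divide the 3-BITC area by the summed 3-BITC and sulforaphane areas and multiply by 100. An overlooked hump makes this figure falsely reassuring.

6. **Bracket the samples with calibrants.** Use 2,6-dimethylphenyl isothiocyanate as internal standard to correct for injection variation. Below roughly 25 µg/mL, switch to LC-MS/MS.

7. **Report free sulforaphane only.** A certificate may count glucoraphanin or protein-bound material, so a shortfall alone does not disprove it.

This procedure lacks full validation, and short columns may tolerate faster programs. Adopt one only if it stays hump-free and matches the 150 °C program's response relative to the internal standard.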